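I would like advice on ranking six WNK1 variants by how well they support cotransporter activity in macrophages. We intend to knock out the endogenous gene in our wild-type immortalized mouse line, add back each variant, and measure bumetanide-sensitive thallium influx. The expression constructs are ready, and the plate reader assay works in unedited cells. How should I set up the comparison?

Your ranking depends on a host that stays healthy with no WNK1 activity, so build it in macrophages lacking caspase-1, ASC or NLRP3. In your current line, WNK1 loss would favor inflammasome activation, and the nulls would probably die before forming colonies. Falling back on a heterozygote would leave native WNK1 masking differences between variants. Thallium influx does not require the inflammasome.

Target Wnk1 exon 1 in the deficient parent with Cas9-GFP, sort, and expand about three dozen clones. Roughly a fifth may be null, but support for that figure is slim, so revise it as genotypes arrive. Accept only clones confirmed by both sequencing and immunoblot.

Put guide-resistant versions of each variant, normal WNK1 and empty vector into at least two nulls, and check that expression is comparable. Calculate rescue from the bumetanide-sensitive rates as (variant − empty vector)/(normal WNK1 − empty vector), then rank within each clone. For any later IL-1β work, switch to Cre deletion in floxed macrophages and assay them promptly without cloning.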